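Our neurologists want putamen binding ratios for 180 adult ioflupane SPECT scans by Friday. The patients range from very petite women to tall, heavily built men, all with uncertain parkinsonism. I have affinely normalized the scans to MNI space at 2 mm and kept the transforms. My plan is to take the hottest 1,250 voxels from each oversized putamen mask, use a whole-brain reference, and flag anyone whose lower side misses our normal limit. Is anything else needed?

Yes, replace 1,250 with **round(1250 × DET^0.6)** for each patient. DET is the absolute determinant of the affine's 3 × 3 part, mapping native to template millimeters, and should be largest for the smallest heads.

Because striatal volume scales roughly as intracranial volume^0.4, normalization overenlarges the striata of small-headed patients. A constant count captures only their hottest tissue, so early loss could pass as normal. Scaling the count removes much of that inflation.

Recalculate your normal limit the same way before flagging anyone, because healthy ratios will drop by around 10%.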